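# Testing for sensory nerve involvement after capsaicin pretreatment

In perfused male rat mesentery, capsaicin pretreatment (1 µM for 20 minutes) suppresses endothelial nitric oxide (NO) output. Acetylcholine-evoked NO is reduced 15 minutes after treatment ends and almost gone by 60, while smooth muscle still responds to NO. The loss requires calcitonin gene-related peptide (CGRP) from the sensory nerves, which opens endothelial pannexin-1 channels. A dilator that needs endothelial NO could therefore look more neural than it is.

The usual control, unchanged acetylcholine relaxation, misses this at one hour. By then, though not at 15 minutes, a prostanoid replaces the lost NO, so total relaxation looks normal.

Test the NO component separately. Perfuse 10 µM indomethacin for 15 minutes and maintain it. Contract with 70 mM KCl, replacing equimolar sodium, to remove hyperpolarization-dependent relaxation, then give 100 nM acetylcholine for one minute. KCl without indomethacin leaves the masking intact. Express relaxation as a percentage of the constrictor-induced pressure rise.

Compare capsaicin with time-matched vehicle when you would give your compound. If relaxation is preserved, this confound is unlikely, so proceed. If it falls, give the NO donor SNAP (300 nM, two minutes). Normal SNAP relaxation indicates an endothelial deficit, while reduced relaxation means troubleshooting the muscle or preparation. If you cannot check, assume NO is impaired.

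With an endothelial deficit, first try your compound in phenylephrine-contracted beds with both indomethacin and 100 µM nitro-L-arginine (at least 45 minutes). At matched tone, subtract relaxation after capsaicin from relaxation after vehicle. This approach has not been validated, but a remaining difference supports a neural component. A vanishing difference is ambiguous, because nerves could act through NO.

Confirm any neural claim without capsaicin. The antagonist CGRP(8–37) at 300 nM tests for CGRP receptor involvement, but would also block a compound acting directly on that receptor. To denervate, apply 10% phenol in ethanol to the superior mesenteric artery of anesthetized rats for 20 minutes, and compare with saline shams seven days later. Phenol also damages sympathetic nerves.

To protect NO production, give 300 nM CGRP(8–37) from 15 minutes before capsaicin until treatment ends. Before then testing a compound, verify that the nerves are desensitized and the antagonist has washed out.

Whether NO recovers after the first hour, or is lost in other vessels or with chronic capsaicin, is not established. The usual interpretation remains reasonable when the NO component is intact or your dilator is independent of NO and prostanoids. Otherwise, call the response "capsaicin-sensitive" and attribute it to nerves only after independent confirmation.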